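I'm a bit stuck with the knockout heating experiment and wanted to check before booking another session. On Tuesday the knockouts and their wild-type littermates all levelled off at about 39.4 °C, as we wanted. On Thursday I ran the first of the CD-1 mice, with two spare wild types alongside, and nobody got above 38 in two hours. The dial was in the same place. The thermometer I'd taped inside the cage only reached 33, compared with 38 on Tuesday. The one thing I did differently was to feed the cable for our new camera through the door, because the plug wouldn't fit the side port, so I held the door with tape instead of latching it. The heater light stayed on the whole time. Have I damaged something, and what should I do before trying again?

I doubt you've damaged anything. The unlatched door almost certainly leaked warm air, so the heater ran constantly without catching up. A 33 °C cage explains the cool mice, and the wild types staying cool too argues against a strain effect.

Run the camera inside on a battery, film through the window, or feed its smaller connector through the port if the cable detaches. Remove any tape residue, latch the door, and test with an empty cage and the camera running. If it holds 38 °C for 30 minutes with the heater light cycling, book your session. Otherwise, check the door seal, vents and fan, then have the heater serviced.

Don't turn the dial up, since that could overheat the mice once the door seals. Strains can need different settings, so start the first CD-1s at about 34 °C and add 0.5 to 1 °C whenever they plateau below target.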